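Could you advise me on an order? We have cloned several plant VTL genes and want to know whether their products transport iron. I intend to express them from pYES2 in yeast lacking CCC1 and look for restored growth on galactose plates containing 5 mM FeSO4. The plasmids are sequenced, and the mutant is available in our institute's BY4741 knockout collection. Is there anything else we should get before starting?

Request DY150 Δccc1 and its wild-type parent, and begin with those. VTLs that restore growth in this W303-derived background can look inactive in BY4741, so your freezer stock could lead you to discard a working transporter. The supporting evidence is slim, but you can check by transforming both mutants in parallel.

Put empty vector into the DY150 parent, and put empty vector, Arabidopsis VIT1 and each candidate separately into its mutant. Score growth against the empty-vector mutant. If you try BY4741 while waiting, leave every negative uninterpreted until you have repeated it in DY150.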